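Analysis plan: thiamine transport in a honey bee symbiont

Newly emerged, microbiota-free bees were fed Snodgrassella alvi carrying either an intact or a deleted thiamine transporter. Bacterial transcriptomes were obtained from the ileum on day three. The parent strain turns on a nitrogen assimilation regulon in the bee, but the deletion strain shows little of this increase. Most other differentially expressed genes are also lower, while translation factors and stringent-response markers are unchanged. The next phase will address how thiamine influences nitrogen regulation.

The primary endpoint will be the mutant's ability to make a newly induced, unrelated protein inside the bee. Mapping a thiamine-to-nitrogen pathway would be premature, because living cells that have stopped inducing genes could give the same profile. Their housekeeping and stringent-response transcripts can retain normal shares of the RNA pool even when little is being made. This behavior has support from only one bacterial species in macrophage culture, so it is an alternative to test in bees.

To prepare, fit each strain with a fluorescent reporter driven by an unrelated inducer, such as IPTG, and confirm induction in culture. An always-on marker cannot do this job, as its protein outlasts synthesis. In colonized bees, find the briefest exposure that clearly distinguishes induced wild type from vehicle.

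For the main experiment, assign bees carrying each strain to inducer or vehicle, either shortly after entry or on day three. Both times are essential. Without an early response, late darkness could reflect poor delivery or a faulty reporter.

Count every bacterium using a separate label, and define positivity from the vehicle groups. Calculate reporter-positive cells divided by all cells for each biological replicate. Judge this fraction against wild type at the same time, since responders may be scarce in either strain. Obtain viable counts from matched guts to distinguish inactivity from death.

Loss of an early response in viable mutants indicates quiescence. A response retained on day three supports investigating specific regulation or the mutant's surroundings. No conclusion is possible if wild type stays dark.

For confirmation, remove the regulon's repressor, if it has one, from both strains and assay a target transcript in broth and bees. Derepression of the double mutant in broth with continued low expression in bees clears that repressor. Then test thiamine feeding and transporter complementation separately for recovery of expression and growth. Recovery points to shortage but establishes no specific regulatory connection. Meanwhile, describe the finding only as lower nitrogen regulon expression.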